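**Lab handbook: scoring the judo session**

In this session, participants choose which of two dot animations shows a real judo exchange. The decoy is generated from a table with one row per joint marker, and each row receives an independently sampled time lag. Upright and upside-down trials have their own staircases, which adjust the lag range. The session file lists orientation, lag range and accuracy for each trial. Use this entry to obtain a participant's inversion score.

1. Note how lags are assigned, because lagging entire limbs leaves them humanlike and can hide an inversion cost. Our markers are lagged independently, which already disrupts each limb, so proceed with normal scoring.
2. Fit a psychometric curve for each orientation and take its 75 percent correct point, so that both are compared at equal accuracy.
3. Record the inverted threshold divided by the upright threshold, since this expresses the cost relative to the participant's own sensitivity. Values above one indicate poorer discrimination upside down.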